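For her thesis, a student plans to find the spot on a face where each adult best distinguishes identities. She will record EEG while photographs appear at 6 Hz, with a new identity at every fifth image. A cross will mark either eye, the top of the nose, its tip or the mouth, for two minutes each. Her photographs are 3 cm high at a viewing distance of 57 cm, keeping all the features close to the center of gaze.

**Question 1. What should she change before recruiting?**

She should make the photographs at least about 6.7 cm high, which is 6.7° at her distance. Detection plateaus there, and amplitude levels off around 6.7–8.5°. Her present 3° faces would weaken the identity response until only about one adult in seven reached significance at every cross, without evidently removing fixation differences.

She can forecast conservatively with p^k, where p is detection per condition and k is the number of conditions. Taking p as roughly 0.6 for small faces and 0.85 for larger ones gives 8% and 44% across five crosses. Actual shares should be somewhat higher. These are approximate young-adult values, so she should pilot her own photographs.

**Question 2. How should she establish that someone discriminates the faces?**

She chooses harmonics of the 1.2 Hz change rate from the group spectrum, skipping multiples of 6 Hz. For every participant and cross, she adds the spectral segments centered on those harmonics and pools occipitotemporal electrodes. About 20 surrounding bins supply the noise, leaving out the adjacent and two most extreme bins. Detection requires (target amplitude − noise mean)/noise SD to exceed 1.64. She also checks synchronization at 6 Hz, although that peak appears even when faces are too small.

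**Question 3. When can she name someone's best spot?**

She must first discard any size at which most participants fail somewhere, because noise near threshold can imitate a preference. She then subtracts the noise mean from each amplitude and flags positions more than 2.5 scaled median absolute deviations above that participant's median. A repeat recording should confirm each flag, and apparently weak discriminators need retesting at other positions.

A session with one cross cannot reveal preferences. For detection alone, 6.7° with fixation just below the nasion is a sensible but tentative choice that misses around 15% of people.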